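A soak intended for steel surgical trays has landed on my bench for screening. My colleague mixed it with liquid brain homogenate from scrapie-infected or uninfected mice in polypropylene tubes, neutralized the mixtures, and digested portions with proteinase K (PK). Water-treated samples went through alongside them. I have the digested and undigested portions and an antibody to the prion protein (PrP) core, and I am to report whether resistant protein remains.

Had this PrP been dried onto steel and digested in place, I would accept weaker, unshifted bands as resistant once matched uninfected carriers cleared. These samples stayed in suspension throughout, so I will read them conventionally. I will look for a core at roughly 19–30 kDa, about 6–8 kDa below undigested PrP, and compare its strength after soak and water. Digested uninfected lanes should be empty. If full-length bands linger, I will suspect incomplete digestion, perhaps from soak carryover, and correct that before scoring.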